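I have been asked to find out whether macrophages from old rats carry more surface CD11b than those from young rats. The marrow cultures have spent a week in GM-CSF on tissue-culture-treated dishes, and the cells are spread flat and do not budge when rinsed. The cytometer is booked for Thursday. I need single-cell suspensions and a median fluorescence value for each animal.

Lifting the cells could change my readout. Warm Accutase can dim CD11b on mouse GM-CSF macrophages, probably by proteolysis, and my age groups might lose unequal amounts. I will rinse with calcium- and magnesium-free PBS, give Accutase ten minutes at room temperature, and collect into cold medium with 10% serum. Whatever stays attached gets gently scraped into cold PBS and pooled, with no extra heat or time. The mouse evidence is limited and rats may differ, so I will first check parallel dishes scraped after 15 minutes in EDTA on ice. If Accutase dims staining beyond replicate variation, I will shorten it or use EDTA.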